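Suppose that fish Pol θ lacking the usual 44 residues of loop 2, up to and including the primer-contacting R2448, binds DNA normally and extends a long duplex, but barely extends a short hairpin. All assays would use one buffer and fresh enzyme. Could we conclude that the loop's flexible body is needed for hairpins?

One cut has removed two working parts, and when that happens the defect cannot be assigned to either. Similarly, mutating a bacterial small RNA can break pairing at two target sites, confounding a test aimed at one. Here the body would be credited with whatever the primer contact does.

Neither control helps. Binding can survive a lost contact, and that contact might matter mainly on difficult substrates. Indeed, this deletion's hairpin defect comes from the hinge arginine, and restoring it alone rescues activity. To separate hinge from body, compare an interior deletion, an R2448 add-back and R2448A across a thousandfold enzyme titration. If only R2448A among these is impaired, the body is dispensable on this hairpin.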